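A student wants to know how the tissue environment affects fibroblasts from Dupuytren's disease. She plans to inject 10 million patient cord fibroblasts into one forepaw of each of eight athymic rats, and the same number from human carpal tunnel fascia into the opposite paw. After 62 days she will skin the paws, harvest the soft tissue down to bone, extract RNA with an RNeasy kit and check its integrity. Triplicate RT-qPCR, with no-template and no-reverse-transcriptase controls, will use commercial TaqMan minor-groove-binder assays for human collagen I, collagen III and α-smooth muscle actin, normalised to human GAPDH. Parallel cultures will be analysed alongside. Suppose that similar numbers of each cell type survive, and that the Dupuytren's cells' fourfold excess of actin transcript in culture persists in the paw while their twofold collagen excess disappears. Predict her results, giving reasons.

Much of the harvested RNA will be rat, so the prediction depends on whether the assays read only the human cells. Collagen and actin proteins are highly conserved, but their coding sequences differ between the species by roughly a tenth. Two primers and a probe will therefore usually span several mismatches, and short minor-groove-binder probes are particularly intolerant of these. Host transcripts are unlikely to contribute appreciably, as RNA from an uninjected paw can readily confirm. Rat RNA simply dilutes the human template, and normalising to human GAPDH corrects for that.

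The measurements thus reflect expression in the surviving grafts. With similar survival and recovery, human GAPDH should appear at similar cycles on both sides. At near-perfect efficiency, a fourfold difference corresponds to two cycles and a twofold difference to one. The no-template and no-reverse-transcriptase controls should remain negative.

In culture, the Dupuytren's cells should have a ΔCt about two cycles lower than controls for α-smooth muscle actin and one cycle lower for each collagen. In the paws, the actin gap should remain while the collagen gaps close, whether because Dupuytren's expression falls or control expression rises.

**She should find Dupuytren's-to-control ratios of about 4 for actin in both settings, and ratios for collagens I and III of about 2 in culture but 1 in the paw.** This indicates a stable, cell-intrinsic actin difference and a collagen difference that depends on the environment.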